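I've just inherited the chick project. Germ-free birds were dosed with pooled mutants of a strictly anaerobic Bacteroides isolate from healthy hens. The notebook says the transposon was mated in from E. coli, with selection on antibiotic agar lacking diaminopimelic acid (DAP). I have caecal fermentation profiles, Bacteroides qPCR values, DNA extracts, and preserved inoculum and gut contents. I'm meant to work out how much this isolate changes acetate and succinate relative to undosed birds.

Data like these begin with someone scraping selection plates, growing up everything collected and feeding it to animals. That includes any donor cells still alive. The donor carries the resistance gene too, so I may be relying entirely on DAP starvation. Leftover DAP, cross-feeding or escape from auxotrophy might defeat that, though I can't say which is likeliest.

E. coli makes both acids I'm measuring, and the Bacteroides qPCR could look perfectly normal with it present. The undosed birds can't reassure me, as they never got the pool.

I'll put the inoculum on aerobic plates with and without DAP. More importantly, I'll get shotgun profiles from the existing extracts whatever those plates show, running undosed birds, extraction blanks and a donor-spiked sample beside them. Any E. coli will need donor-specific markers and culture before I call it live donor.

If only Bacteroides appears, I can claim monocolonisation down to a stated detection limit. If the donor appears too, I'll report both loads as a mixed exposure and ask to repeat the acid measurements with the pure isolate.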